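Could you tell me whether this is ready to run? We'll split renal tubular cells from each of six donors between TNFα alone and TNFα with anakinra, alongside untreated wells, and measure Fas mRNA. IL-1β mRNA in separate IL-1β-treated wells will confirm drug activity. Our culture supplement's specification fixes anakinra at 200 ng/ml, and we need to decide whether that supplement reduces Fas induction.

Most people would worry about donor variation, but each donor supplies its own comparison.

More interesting is that you check an inhibitor on one response and judge it on another. A response near its ceiling can hold steady while its driver weakens greatly. That is probably why a poorly colonising Borrelia mutant can match its parent in immunodeficient mice. Fas needs very little IL-1, so it can stay induced while your control transcript drops, making IL-1 seem irrelevant.

That error, however, requires a conclusion about the pathway. You are asking what a fixed formulation achieves. Whether Fas stays high through leftover IL-1 signalling or through another route, the supplement has failed to lower it. Run the plan as written, and compare Fas within donors.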